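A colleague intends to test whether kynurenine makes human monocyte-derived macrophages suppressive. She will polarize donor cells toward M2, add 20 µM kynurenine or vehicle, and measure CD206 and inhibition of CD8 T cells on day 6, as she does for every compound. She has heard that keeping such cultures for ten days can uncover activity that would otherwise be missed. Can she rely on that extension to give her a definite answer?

A flat result on day 6 could get an active compound written off. In GM-CSF-grown mouse M2 macrophages, kynurenine does little within a week, yet raises CD206 and suppression by days 9–10. That response requires metabolism through kynurenine 3-monooxygenase (KMO) and kynureninase, and quinolinate is the leading candidate for the active product.

Waiting is therefore sensible, but ten days is a mouse schedule. Human cells might convert the compound at another rate, or respond differently to its products, so an extension alone cannot guarantee an answer.

She should give each donor's cells vehicle, kynurenine or quinolinate, using 20 µM of either metabolite, with and without the KMO inhibitor UPF648. She should measure CD206, viability and suppression at days 6–7 and 9–10, following quinolinate in the medium throughout. If the inhibitor lowers quinolinate production and weakens kynurenine's effect while added quinolinate still works, the response depends on conversion.

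I would approve the plan with these additions, reserving a plate to harvest later if quinolinate is slow to accumulate.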